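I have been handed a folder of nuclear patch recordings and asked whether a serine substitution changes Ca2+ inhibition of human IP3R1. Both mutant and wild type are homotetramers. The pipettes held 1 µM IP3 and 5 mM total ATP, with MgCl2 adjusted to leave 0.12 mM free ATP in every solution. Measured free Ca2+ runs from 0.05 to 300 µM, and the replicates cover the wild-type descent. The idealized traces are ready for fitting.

I would worry about a hidden inhibition defect if free ATP were saturating, as it is at 5 mM without magnesium. Here magnesium leaves only 120 µM free, close to the EC50 of about 150 µM, so that concern does not apply and I can analyze the folder as it stands.

I will calculate open probability per patch, fit the rising and falling limbs with separate Hill curves, and compare genotypes. Higher mutant activity on the descent with unchanged activation means weaker inhibition. If the curves coincide, I will report no detectable change, with confidence intervals.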